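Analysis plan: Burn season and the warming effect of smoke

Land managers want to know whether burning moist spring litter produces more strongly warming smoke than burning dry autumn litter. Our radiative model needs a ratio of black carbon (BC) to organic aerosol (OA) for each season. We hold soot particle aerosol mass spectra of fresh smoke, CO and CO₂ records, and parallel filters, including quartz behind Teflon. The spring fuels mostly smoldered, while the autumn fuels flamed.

We will define BC by C₁⁺–C₄⁺ in both seasons. The instrument's laser probably chars organics in smoldering smoke, producing heavier clusters that could raise spring BC about tenfold and exaggerate its modeled warming. C₅⁺ leads this excess, which also rules out the conventional five-ion sum.

1. We will fit through C₂₅⁺, resolve C₅⁺ from C₂H₄O₂⁺, and estimate C₁⁺ from C₃⁺ using our calibrant.

2. We will divide the four-ion nitrate-equivalent total by collection efficiency and by a relative ionization efficiency derived from those same ions.

3. OA will come from matching laser-on periods, since laser-off OA can be lower and inflate the ratio.

4. We will plot the share of cluster signal above C₄⁺ against combustion efficiency, flagging values near 0.9.

5. Before modeling, we will compare restricted and full-sum ratios with thermal-optical elemental carbon divided by 1.8 times organic carbon, after subtracting the backup filter's adsorbed vapor. Both should agree reasonably in autumn, but only the restricted ratio in spring.

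Support for this cutoff is narrow and concerns BC/OA, so we will treat absolute BC as unvalidated.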